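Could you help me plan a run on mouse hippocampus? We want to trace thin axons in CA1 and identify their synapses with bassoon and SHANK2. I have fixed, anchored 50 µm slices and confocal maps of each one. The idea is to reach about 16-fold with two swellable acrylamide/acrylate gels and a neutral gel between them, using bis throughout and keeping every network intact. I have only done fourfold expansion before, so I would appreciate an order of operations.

The key addition is to quench the existing gel before each new casting. Some bis molecules are incorporated at only one end, leaving a reactive vinyl group fixed to the network. If you simply wash and cast again, the new chains can incorporate those groups. The resulting ties should hinder swelling and may deform the axons you want to follow.

1. Form the first gel with about 0.075% bis, denature the tissue and let it expand roughly fourfold in water.
2. **Consume the vinyl groups with 0.2% ammonium persulfate and 0.2% TEMED in pure water for 2.5 hours at 37 °C, shaking gently.** The bath must contain no monomer.
3. Give it a 30-minute water wash at 37 °C and a second at room temperature for the same time. Residual initiator could set the next solution too soon.
4. Apply your antibodies, then return the gel to water to re-expand.
5. Polymerize the neutral acrylamide gel throughout the sample. Without it, expect to lose about half the width in the next, ionic solution.
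6. **Repeat steps 2 and 3**, because you have just introduced new vinyl groups. Check both synaptic channels for signal loss.
7. Soak in the second swellable mixture, polymerize it and expand in water.

Record landmark distances at every stage. Shrinkage in the last monomer soak points to weak stabilization. Disappointing swelling afterward points to bonded networks, too much bis or poor sodium acrylate. Test the quench before lowering bis, which can leave gels unstable.

The quench's own contribution is not well established, so carry adjacent slices through without it. Register both sets to your maps and compare scale, remaining distortion and axon continuity. As a further check, bassoon and SHANK2 should sit about 150 nm apart once you divide by the measured expansion factor.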